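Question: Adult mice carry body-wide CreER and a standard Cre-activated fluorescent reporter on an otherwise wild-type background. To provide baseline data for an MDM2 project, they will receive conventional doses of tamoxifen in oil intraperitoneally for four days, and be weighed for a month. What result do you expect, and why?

Model answer: An allele is being switched on throughout the body by a mildly stressful procedure, with health as the readout. Such designs can mislead if the allele magnifies the response to that stress. With E3-dead MDM2, for example, intraperitoneal dosing can cause severe gut injury that subcutaneous dosing avoids, probably because the oil stresses the intestine as p53 builds up.

That outcome requires a sensitizing allele. These mice switch on only a fluorescent marker, and regulate p53 normally, so they are an ordinary line for which intraperitoneal dosing is appropriate. I expect widespread labeling and healthy animals, with at most a small, passing dip in weight. The injections should go ahead as planned, under routine monitoring.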